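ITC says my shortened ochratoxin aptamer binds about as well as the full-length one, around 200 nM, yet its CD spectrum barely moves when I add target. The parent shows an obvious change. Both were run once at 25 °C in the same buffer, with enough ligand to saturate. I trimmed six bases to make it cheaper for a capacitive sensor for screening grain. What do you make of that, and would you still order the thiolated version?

My best bet is that the short aptamer is already folded at 25 °C before the target arrives. The common ochratoxin A aptamers form an antiparallel G-quadruplex, and trimming can favour that fold, leaving little for CD to report on binding. Temperature shifts the starting fold too, so a strand that binds silently at 25 °C may switch when warmer or cooler, though not all do. I would still order the thiolated version, but at small scale and alongside the thiolated parent, because a prefolded strand may give less capacitance change despite equal affinity.

First overlay your existing spectra, corrected for concentration and strand length, with the ligand blank subtracted.

- If the free short strand resembles the bound parent, with a positive band near 290 nm and a negative one near 260 nm, prefolding is likely. Warming, or less calcium or magnesium, may restore switching, at some cost in affinity.
- If it looks different, it may bind with only a local rearrangement, or the trimmed bases may have produced much of the parent's change. CD can miss movements that still matter on a surface.
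- If the ITC stoichiometry is well below one, only a fraction may be active, which gives a normal affinity but a small CD change. Check the concentrations, then heat to 95 °C for five minutes and cool slowly.

With only one run each, repeat the CD on freshly annealed samples before ordering, with and without target at 21, 25 and 35 °C plus your operating temperature. Make sure that you have subtracted a ligand-into-buffer ITC control with matched solvent.

On electrodes, put the thiol and a short spacer at the end furthest from the binding core. Compare both strands with a scrambled control at about 0.1 and 1 µM deposition, backfilled with mercaptohexanol. Use the same temperatures, each with its own blank, and record the sign, since the capacitance response may vanish or reverse while binding persists. Choose the strand whose response stays well above blank drift and keeps its sign across your working range, or thermostat the sensor where it does. Each electrode uses so little DNA that saving six bases hardly matters.

If both respond weakly throughout, let the toxin displace a short complementary strand, which usually gives a larger change. You may need that anyway, since grain limits of a few µg/kg mean low nanomolar concentrations or less after extraction, far below your 200 nM dissociation constant.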